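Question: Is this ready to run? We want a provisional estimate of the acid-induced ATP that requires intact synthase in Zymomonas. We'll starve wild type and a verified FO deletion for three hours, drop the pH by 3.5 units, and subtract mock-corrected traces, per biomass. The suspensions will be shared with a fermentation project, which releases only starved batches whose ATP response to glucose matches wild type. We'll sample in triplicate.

Best answer: Using a mutant as background always makes me pause, because a deletion can damage more than its target, and the target then gets credit for the entire difference. Here that would require a mutant that had become poor at making ATP by other routes. The starved F1 deletion has that problem, so its flat acid trace can't be subtracted.

Your batches, though, will already have shown a normal response to glucose, which yields ATP without the synthase. That is the condition under which this subtraction is usable.

Go ahead. Subtract the mutant's corrected rise from the wild type's at each time, call the difference your provisional estimate, and report any rise left in the mutant as unexplained.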